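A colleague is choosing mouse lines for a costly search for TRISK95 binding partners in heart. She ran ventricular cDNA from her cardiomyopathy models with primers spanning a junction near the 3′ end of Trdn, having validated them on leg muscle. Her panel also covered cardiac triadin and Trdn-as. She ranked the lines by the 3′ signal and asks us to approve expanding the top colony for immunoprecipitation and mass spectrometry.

Hold the breeding until the lines have been ranked again. In heart, the promoter of Trdn-as also drives a non-coding sense transcript that splices from its own unannotated first exon into the remaining Trdn exons. Her top line could simply have the busiest internal promoter and offer no TRISK95 to pull down. Validation in muscle cannot expose this if the promoter is silent there.

She should retest the same cDNA with a forward primer upstream of that promoter. The product should be spliced, running from common sequence around exon 8 into skeletal-specific exons around 9–10 and avoiding the cardiac end. For both old and new primers, she can express each heart relative to muscle as E^(muscle Cq − heart Cq), where E is the per-cycle amplification factor. Lines that score highly only at the 3′ end probably make the internal RNA, which a primer in its first exon would confirm.

Shortlist on the upstream result. Since TRISK51 can contribute to it, approve a colony only once a blot shows protein of TRISK95's size.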